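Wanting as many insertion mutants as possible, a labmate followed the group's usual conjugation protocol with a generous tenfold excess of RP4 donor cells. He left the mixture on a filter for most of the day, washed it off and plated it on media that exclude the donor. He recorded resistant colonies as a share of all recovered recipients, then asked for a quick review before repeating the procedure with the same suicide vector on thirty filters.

I would hold off on the thirty filters. His figure describes only the cells that lived, and this protocol may kill many. A typical suicide vector gives its new host no way to turn away additional donors, and repeated engagement by their transfer machinery can be fatal.

The most useful change is to restore entry exclusion. He should insert RP4 trbK between the transposon ends, driven by transcription and translation signals suited to the recipient. Each cell that acquires and expresses it can then limit further mating. The gene will remain in the mutants, which could matter for fitness assays or subsequent RP4 transfers.

How much he gains depends on the species, so a small pilot comes first. It needs both vectors, equal and tenfold donor inputs, and three filters per combination, all with matched recipient numbers and incubation. Control filters receive no donors. Survival is the recipient count on a mating filter over that on a control. Rescue by trbK at the higher input points to mating-induced death. He should rank conditions by edited cells per filter, then verify diversity by mapping insertions.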